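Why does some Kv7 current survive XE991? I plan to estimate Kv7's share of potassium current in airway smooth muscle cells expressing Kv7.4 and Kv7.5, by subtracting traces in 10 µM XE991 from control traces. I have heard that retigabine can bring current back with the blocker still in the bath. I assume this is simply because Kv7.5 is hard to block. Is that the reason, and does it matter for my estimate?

A quick subtraction would assign any unblocked Kv7 current to other channels. For cloned Kv7.3/Kv7.5, you would miss around half, and 10 µM retigabine boosts that surviving current beyond the control level. Cloned Kv7.4 is largely blocked and hardly rebounds.

Your explanation is the leading one, but it is also possible that Kv7.3 makes the mixed channel respond more strongly to retigabine. Finding Kv7.5 in airway muscle therefore does not guarantee rescue. Reports also vary among laboratories, so test your own preparation.

At your chosen voltage, measure the Kv7 component, for example from its slow deactivation, in vehicle (Iv), after XE991 inhibition levels off (Ix), and after adding 10 µM retigabine (Ir). Calculate Ix/Iv for the fraction spared and (Ir − Ix)/(Iv − Ix) for recovery. Do not use total outward current in these ratios, or simply double your estimate.

If little remains and little returns, go ahead with subtraction. If substantial Kv7 current remains or returns, report the difference as XE991-sensitive current and do not call it the whole Kv7 share.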